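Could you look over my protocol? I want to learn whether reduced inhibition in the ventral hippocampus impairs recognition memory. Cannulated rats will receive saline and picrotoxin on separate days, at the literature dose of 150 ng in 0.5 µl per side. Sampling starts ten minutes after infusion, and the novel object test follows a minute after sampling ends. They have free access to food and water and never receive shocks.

Start with a dose pilot. Your dose can produce seizure signs in most rats even under gentle conditions, and it can shorten sampling. Either effect could masquerade as forgetting. Experience varies between labs, so find out how your animals respond.

1. Watch continuously from infusion through testing, since signs emerge within about 5–30 minutes. Log wet dog shakes, facial twitching, wild running, clonus and postural loss. Lower the dose if they appear, and remember that 100 ng may still cause them.
2. Decide now to exclude convulsions and exploration below five seconds in either phase, but report signs for every infused rat.
3. Compare sample exploration and line crossings across treatments.
4. Compare (novel − familiar)/(novel + familiar) directly between treatments, and check whether low scores accompany milder signs.
5. Add counterbalanced muscimol sessions to test whether the region is needed. Dorsal inactivation can disrupt recognition after just one minute, so short delays do not guarantee hippocampal independence.

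If signs or reduced sampling remain, report impaired novelty preference and name those confounds.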